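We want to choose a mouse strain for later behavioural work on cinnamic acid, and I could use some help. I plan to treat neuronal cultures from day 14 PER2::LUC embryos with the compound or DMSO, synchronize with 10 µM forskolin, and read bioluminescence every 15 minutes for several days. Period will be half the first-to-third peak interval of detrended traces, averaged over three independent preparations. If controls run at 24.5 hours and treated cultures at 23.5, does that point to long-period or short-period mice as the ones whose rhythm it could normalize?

I read the change from 24.5 to 23.5 hours as a faster clock, so I need to check whether the measurement supports that. PER2::LUC recording was established largely on suprachiasmatic explants, other tissues and fibroblasts. It relies on cells that have working clocks and stay synchronized long enough to give clear peaks. Embryonic neurons lack the tight coupling of the mature suprachiasmatic nucleus and may damp faster, but once differentiated in culture they can oscillate, and forskolin supplies the synchrony. Three clear peaks are enough for this estimate.

Could a distorted first peak mimic a period change? Forskolin acutely induces PER2, so I'd avoid counting that initial surge. A simple phase shift moves all peaks together and cancels out. To fake this result, treatment would have to move the first peak two hours relative to the third, which is large for clean, identically synchronized traces. Shortening of both successive intervals would confirm it.

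I also wonder about transfer to behaviour, since the intact pacemaker resists perturbation and brain exposure may be limited. That could shrink the effect, but the shared core clock machinery gives me no reason to expect a reversal.

So I'd choose long-period mice. ClockΔ19 heterozygotes, which free-run at roughly 24.5 hours against about 23.7 for wild-type C57BL/6 mice, are a sensible candidate. I'd measure wheel running in constant darkness with vehicle and wild-type littermate controls, expecting a shortening that may be less than the full hour. Short-period mice would probably be pushed further from normal.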